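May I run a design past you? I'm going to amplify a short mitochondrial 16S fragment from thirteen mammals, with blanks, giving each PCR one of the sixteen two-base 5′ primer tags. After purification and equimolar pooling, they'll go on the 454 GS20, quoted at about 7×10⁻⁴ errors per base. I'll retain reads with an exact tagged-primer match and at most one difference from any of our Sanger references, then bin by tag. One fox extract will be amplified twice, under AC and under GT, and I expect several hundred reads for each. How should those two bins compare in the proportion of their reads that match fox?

Let's follow the two tubes and ask what could put a non-fox read into one bin more often than the other.

With all sixteen tags in use, any substitution in a tag produces another valid tag. But two bases at 7×10⁻⁴ give us only about 0.14% of reads with a tag error. With similarly sized bins, that is roughly one stray read per bin of several hundred, or fewer. Most 454 errors are also insertions or deletions, which usually break our exact tagged-primer match. We would need a substitution rate tens of times higher to contaminate a bin by several percent.

Next, does the tag do anything besides label? During PCR it sits at the 5′ end, far from where extension starts. A chance match to the flanking template could slightly favour fox or a contaminant, but only on original templates, since the copies then carry the tag. With a good fox extract, that should barely change the mixture.

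The tag also forms the end that is polished, phosphorylated and ligated to the adaptor, and its first base follows the sequencing key, where it can extend a homopolymer. AC and GT may therefore yield different numbers of usable reads despite equimolar pooling. However, that bias acts equally on fox and non-fox molecules bearing the same tag, so it cancels in the proportion. It would matter only if one bin became so depleted that strays loomed large, which several hundred reads each makes unlikely.

So we should expect essentially the same fox proportion in both bins, close to 100% and probably around 99% or better for a clean extract. Any contaminant in the extract that matches our references should appear similarly in both, even if the total read counts differ.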